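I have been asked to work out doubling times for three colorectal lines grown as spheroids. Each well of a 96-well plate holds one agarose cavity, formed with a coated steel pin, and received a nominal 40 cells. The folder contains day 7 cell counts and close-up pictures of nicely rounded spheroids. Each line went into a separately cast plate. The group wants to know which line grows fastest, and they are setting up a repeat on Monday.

Doubling time is t × ln 2 / ln(N/N₀), so I need N₀, and 40 is only a ceiling. Pulling out a pin, even a coated one, can tear the gel. Cells don't adhere to agarose, but rough walls can catch a tenth to half of them, and most stay caught for days. The rest still round up nicely. Losing half would hide an entire doubling, and differences between castings could pass for differences between lines.

That range rests on little evidence, so I can't use it to adjust the old data. On Monday I will do the following.

1. I'll keep the suspension stirred and count about ten test dispenses.
2. At a fixed starting time, I'll image several wells per casting from rim to bottom, using fluorescent cells in spare wells. This matters most, since close-ups miss the walls.
3. I'll calculate N₀ as delivered cells minus cells outside the aggregate, then divide by delivered cells for the collected fraction.
4. I'll cross-check by counting nuclei in a few aggregates before much division occurs.
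5. I'll report seeded and measured numbers separately, with standard deviation, number of wells and time.

If essentially nothing lies outside the aggregates, the delivered count will do. If losses are large or erratic, I'll suggest shaping the wells with air. That takes 100 µL of 1.5% agarose at 40 °C per well and a flat-tipped needle of 260 µm bore centered 3 mm above it, blowing filtered 25 °C air at about 10 L/min for 30 seconds. I'd tune flow and distance together, because a weak, distant jet makes no proper cavity and a strong, close one makes the liquid oscillate. Then I'd image settling, expecting it within minutes and reading lingering cells as a sign of defects.

Meanwhile, I'll label the existing doubling times provisional, stating that incorporation was not measured.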